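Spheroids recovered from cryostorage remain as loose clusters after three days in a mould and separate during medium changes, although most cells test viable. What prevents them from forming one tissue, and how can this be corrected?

The likeliest cause is a damaged surface layer. Fusion depends on living outer cells attaching to their neighbours and migrating across the join, so a thin coat of dead cells and debris can block it while overall viability looks good.

Improve the thaw first. Warm quickly at 37 °C, then dilute the cryoprotectant stepwise over about ten minutes with medium containing 10 to 20% serum, or 1% albumin if you must stay serum-free, to limit osmotic injury. If these are cartilage spheroids going from a serum-rich freezing mix into serum-free medium, wash in 90% serum instead, then give five minutes each in 50% and 10%, since a sudden fall in protein may itself kill surface cells. Let the spheroids settle and use wide-bore tips. Allow 24 to 48 hours of recovery in non-adherent microwells, keeping them separate, then rinse away shed debris before moulding. This also gives surviving cells time to restore adhesion and contractility, though dead cells trapped in matrix may not rinse off.

The next possibility is poor contact. Use a non-adhesive mould narrow enough to pack them several deep, and seat them at about 100 g for one minute. Leave them undisturbed for 48 hours with ample medium, then make half changes against the wall.

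Third, the spheroids may be too mature or the medium too lean. Matrix-rich spheroids fuse slowly, so try freezing after only two or three days of aggregation. Serum for the first few days supports migration, and ascorbate 2-phosphate at about 50 µg/mL supports collagen deposition across the joins.

To distinguish these, image intact spheroids with a live/dead stain a few hours after thawing, looking for a dead rim. Also place pairs of freshly thawed, recovered and age-matched unfrozen spheroids in low-attachment U-bottom wells for 48 hours. If recovered pairs fuse and freshly thawed ones do not, recovery is your fix. If all fuse, suspect the mould, and if even unfrozen pairs fail, look at age and medium.

If only unfrozen pairs fuse despite gentler washing, revisit the freezing protocol or bank single cells and make spheroids afresh. For existing stock, a little fibrin or collagen gel can hold them together while cells bridge the gaps.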